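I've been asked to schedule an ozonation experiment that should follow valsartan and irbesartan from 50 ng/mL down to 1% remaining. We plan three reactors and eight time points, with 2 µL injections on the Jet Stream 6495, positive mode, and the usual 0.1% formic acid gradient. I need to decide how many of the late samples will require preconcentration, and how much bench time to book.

The whole schedule hangs on a quantification limit, and that limit hangs on an additive nobody picked for these compounds. Electrospray response can depend heavily on the additive for one chemical family and hardly at all for the next. If I accept the default, I may organize days of work around a limit that is easy to move.

My last samples must be measurable at 0.5 ng/mL. Both drugs are sartans, so formic acid could leave me with a tenth of the available signal. I would then book needless extractions and draw larger volumes from the reactors, or lose the tails of the curves.

What I need to remember is that 1 mM ammonium fluoride can lift most sartans' [M+H]+ about tenfold on this source. Budgeting for a mere doubling would undersell it. Nobody knows why it happens, and negative-mode herbicide acids and perfluorinated acids shift by just 20–40%. Limits of 0.1–0.3 ng/mL are plausible after optimization, which would cover my endpoint, but I need our own figures.

So I'll book one day for the additives first. I'll run replicate 5 ng/mL standards in each, low enough to avoid saturation, with a thorough flush between and wide windows for shifting retention. After calculating each drug's ratio of mean areas, I'll dilute in quenched reactor water until the weaker transition has a signal-to-noise ratio of 10. If fluoride puts both limits comfortably below 0.5 ng/mL, I'll schedule direct injection throughout.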